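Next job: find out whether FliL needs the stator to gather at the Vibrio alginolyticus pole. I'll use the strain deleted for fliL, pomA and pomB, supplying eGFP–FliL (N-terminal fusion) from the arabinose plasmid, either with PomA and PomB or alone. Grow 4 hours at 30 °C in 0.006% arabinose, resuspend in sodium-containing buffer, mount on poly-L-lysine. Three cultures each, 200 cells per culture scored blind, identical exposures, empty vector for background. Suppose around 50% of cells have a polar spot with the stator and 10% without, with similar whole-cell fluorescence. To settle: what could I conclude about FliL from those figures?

FliL has a single membrane anchor near its N-terminus, so the eGFP sits in the cytoplasm, where it folds well. Free fusion protein diffuses in the membrane, and a polar spot appears when enough copies are held together at the motor. PomA and PomB need sodium to assemble there, which the buffer supplies.

Could fewer spots simply mean less fusion protein without the stator? Expression would have to drop substantially, and similar whole-cell fluorescence argues against that. The tag, host, induction and mounting are shared, so none of them readily explains a fivefold gap. With 200 cells, counting error is roughly 2 to 4 percentage points per culture, far below the 40-point difference.

Provided the three cultures agree, I could conclude that FliL depends strongly on the stator to gather at the pole. The remaining 10%, if above the empty-vector background, would indicate some weak localisation without it. The figures leave open whether the contact is direct. I'll report that PomA and PomB are required for efficient polar localisation of FliL.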